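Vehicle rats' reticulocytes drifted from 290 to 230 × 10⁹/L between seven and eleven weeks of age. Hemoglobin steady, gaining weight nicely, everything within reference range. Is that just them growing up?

Yes, almost certainly. Young rats make extra red cells to fill an expanding blood volume, and reticulocytes fall as growth slows. A drop of about 20% over those weeks, with steady hemoglobin and good weight gain, needs no follow-up.

Just compare treated rats with the vehicle group at the same time point, since using only their own baselines would make this normal drift look like mild marrow suppression.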